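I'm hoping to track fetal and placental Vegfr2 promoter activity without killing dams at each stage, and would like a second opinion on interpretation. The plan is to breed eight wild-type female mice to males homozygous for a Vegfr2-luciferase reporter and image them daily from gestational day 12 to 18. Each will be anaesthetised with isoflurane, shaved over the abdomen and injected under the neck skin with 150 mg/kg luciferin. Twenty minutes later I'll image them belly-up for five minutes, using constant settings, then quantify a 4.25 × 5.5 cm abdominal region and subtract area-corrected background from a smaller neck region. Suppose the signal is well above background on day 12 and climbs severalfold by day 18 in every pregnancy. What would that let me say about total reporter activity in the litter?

Let's start with what the camera counts: photons made when luciferase meets luciferin, ATP and oxygen, minus those absorbed on the way out. Our dams are wild type, so only the fetuses and their placental tissues and membranes carry the enzyme.

Could the mother glow anyway? Metabolic chemiluminescence exists, but it is ordinarily orders of magnitude weaker than a working luciferase reporter. With no reporter activity, we'd expect an abdomen close to the neck background, with nothing like this strong, rising signal.

Could delivery or depth produce the climb? Placental perfusion increases and the uterus presses closer to the abdominal wall, which may inflate it, while larger, blood-rich fetuses absorb more of their own light. Those effects blur the fold change. But fetal mass grows roughly tenfold over this interval, with expanding vasculature, so more total reporter is much the likeliest main cause.

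We can therefore say that combined fetal and placental reporter activity is detectable by day 12 and rises through day 18, and that we can follow it in living dams. We should report the fold change as emitted light. It includes tissue growth, so it doesn't establish greater promoter activity per cell or separate fetus from placenta.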